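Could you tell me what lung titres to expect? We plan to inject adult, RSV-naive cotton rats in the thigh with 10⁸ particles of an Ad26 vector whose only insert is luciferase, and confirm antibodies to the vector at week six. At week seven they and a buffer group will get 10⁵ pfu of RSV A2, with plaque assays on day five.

Antibody-positive rats, Ad26 and an A2 challenge do recall a setup in which infected lungs are very hard to come by. With an A2-based prefusion F insert, nearly every responder is protected, even against tenfold more virus, and breakthrough requires a subgroup B challenge plus a dose that only just induces antibodies.

But that barrier depends on an immune response directed at the challenge virus. Your vector encodes no RSV antigen. Its antibodies recognise adenovirus, and the brief innate response to the injection will have subsided long before week seven.

Expect replicating virus in essentially all the lungs, at titres similar to those of the buffer group. Go ahead with A2 at 10⁵ pfu and the day-five harvest as planned.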